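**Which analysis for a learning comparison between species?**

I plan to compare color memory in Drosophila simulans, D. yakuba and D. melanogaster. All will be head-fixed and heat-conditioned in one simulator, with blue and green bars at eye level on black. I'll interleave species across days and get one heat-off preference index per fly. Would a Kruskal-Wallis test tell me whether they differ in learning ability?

**Best answer**

Your comparison samples each animal's ability at just one height in its field of view. Memory can vary sharply with that height even where discrimination is steady. If the shared position is a poor one, scores bunch near zero, and no statistical test can reveal the differences that would appear elsewhere.

For melanogaster, eye level on black is such a position: flies can avoid the heat during training and still show no color memory. The reason is unknown, and for the other two species this is only a suspicion. You could report three equally poor learners, or call one superior when it merely learns at a different elevation.

Settle the geometry before collecting the comparison data. Begin with bars centered 20° above the eye's equator, and level the heads under a scaled eyepiece, since upward pitch subtracts from frontal elevation. For each species, run separate groups at 10° intervals from −20° to +30°. Apply Kruskal-Wallis first to the heat-off indices across elevations within each species, then confirm each chosen position with new animals.

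If all three favor the same height, use it and run your planned test. If they don't, test every species at each chosen height, and include elevation and its interaction with species in the analysis.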